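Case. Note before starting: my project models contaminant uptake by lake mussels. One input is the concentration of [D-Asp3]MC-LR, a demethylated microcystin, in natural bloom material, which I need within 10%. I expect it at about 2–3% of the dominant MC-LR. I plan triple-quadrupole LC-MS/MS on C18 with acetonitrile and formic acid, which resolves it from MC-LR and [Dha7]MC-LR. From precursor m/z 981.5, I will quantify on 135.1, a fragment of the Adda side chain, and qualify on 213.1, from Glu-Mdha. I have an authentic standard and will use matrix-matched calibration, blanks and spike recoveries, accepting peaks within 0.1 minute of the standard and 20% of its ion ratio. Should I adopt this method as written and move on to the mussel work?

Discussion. Let's start with the large excess of MC-LR. It is 14 mass units heavier, so its isotope peaks go the wrong way, and losing 14 in the source is implausible. It is also chromatographically resolved. Ion suppression and extraction losses are covered by your calibration and spikes, while [Dha7]MC-LR is both separated and expected to shift the 213 fragment.

But are those the only compounds that matter at 981.5? That mass is consistent with MC-LR lacking a methylene almost anywhere. Your 135 ion reports the end of Adda, and 213 reports residues six and seven. Neither contains residue three, which defines your analyte. An isomer lacking a methyl elsewhere, such as on the Adda backbone or at alanine, could give both ions in nearly the same ratio. I also know, as a fact about microcystins, that [D-Asp3,Dhb7]MC-LR occurs naturally. Dhb and Mdha have identical masses, so that compound gives both transitions too.

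Would your acceptance criteria catch one? They would only do so if it happened to separate or fragment differently enough. A coeluting isomer could pass both windows, and spike recovery would remain excellent because the added standard behaves properly. With your target at 2–3% of MC-LR, an interferent at just 0.2–0.3% uses up the entire error allowance. I cannot say your bloom contains one, but the risk is credible and this method could not reveal the resulting overestimate.

So I would not adopt it yet. First, run representative bloom extract and the standard with a shallow methanol gradient on a different phase, such as phenyl, adding a fragment that contains residue three. Asp-Arg near m/z 272 is a candidate, against 286 for the methylated form. Because the Dhb isomer shares that fragment, also treat an aliquot with a thiol under mild alkaline conditions, alongside the standard. Mdha reacts much faster than Dhb, so a persistent peak would expose it.

If the concentrations agree comfortably within 10% and the peak disappears like the standard, keep your method and start the mussels. Otherwise, quantify using the separation that resolves the interferent.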